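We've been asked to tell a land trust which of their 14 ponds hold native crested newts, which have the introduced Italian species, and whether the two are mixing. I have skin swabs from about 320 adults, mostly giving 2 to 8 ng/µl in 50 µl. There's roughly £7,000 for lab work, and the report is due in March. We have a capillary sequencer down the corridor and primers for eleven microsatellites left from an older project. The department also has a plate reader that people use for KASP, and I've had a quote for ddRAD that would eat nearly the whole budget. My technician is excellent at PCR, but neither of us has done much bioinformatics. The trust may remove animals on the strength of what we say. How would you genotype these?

I'd use KASP with about 15 to 25 species-diagnostic nuclear SNPs, plus a mitochondrial marker. It suits your DNA and skills, and should cost roughly half your budget, though get a quote. Your microsatellites may not resolve backcrosses. Unless they're diagnostic, they could also get pure natives removed as hybrids, because with so few loci, allele sizes shared by chance can resemble mixed ancestry. And ddRAD is risky with weak swabs.

Start from the Wielstra group's published Triturus markers, and ask them for reference DNA. Validate on both pure species, including local natives, and on known hybrids or DNA mixtures. Use 5 to 10 ng per reaction, budgeting the weakest extracts carefully, with controls on every plate and 10% repeats. If time gets tight, outsource the panel.

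Classify animals by hybrid index, heterozygosity and NewHybrids. Retype any removal candidate, match it by belly photograph, and tell the trust that distant backcrosses can pass as native.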